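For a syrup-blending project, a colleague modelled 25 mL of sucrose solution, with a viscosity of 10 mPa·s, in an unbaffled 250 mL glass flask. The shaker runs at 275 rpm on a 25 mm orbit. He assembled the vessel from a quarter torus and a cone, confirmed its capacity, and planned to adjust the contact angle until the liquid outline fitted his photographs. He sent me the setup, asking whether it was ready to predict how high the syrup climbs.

The height reached by swirling liquid is far more sensitive to a corner in the wall than a static estimate suggests. His cone meets the torus at a slight angle, unlike the real glass. A capacity check will barely register this, yet it can take up to roughly 15 mm off the crest and tail and put a false shoulder in the curve. That figure applies to water at one setting, so he would have to run both walls to establish it for syrup. Fitting contact angle or surface tension is unlikely to recover the loss.

The essential repair is a tangent joint. He should measure the widest inner radius R, the corner radius r and the cone's tilt α from vertical. The arc should turn through 90° + α and hand over to the cone at height r(1 + sin α) and radius R − r(1 − cos α).

He can then solve with volume of fluid and k-ω SST, using wall cells of 140 µm. The horizontal forcing rotates with magnitude (2πn)²d₀/2, where n is revolutions per second and d₀ is orbit diameter, giving about 10.4 m/s².

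Next he should chart where liquid fraction passes 0.5, as height versus angle from the centrifugal force, at several offsets between 0.05 and 1 mm from the glass. Viscous films can approach half a millimetre and appear as almost constant heights, so he should step inward until the bulk contour holds steady.

The leading edge, crest and tail each deserve their own comparison. A viscous leading edge may lag by about 15°, and the crest may be up to 3 mm short. The tail fades into the film, but if it is low and has a shoulder level with the joint, geometry remains the suspect.

Lastly, total viscous plus turbulent dissipation should be checked against P = ρn³d⁴V^(1/3)(70/Re + 25Re^−0.6 + 1.5Re^−0.2), taking d = 2R and Re = ρnd²/η, with density ρ, viscosity η and fill volume V in SI units.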